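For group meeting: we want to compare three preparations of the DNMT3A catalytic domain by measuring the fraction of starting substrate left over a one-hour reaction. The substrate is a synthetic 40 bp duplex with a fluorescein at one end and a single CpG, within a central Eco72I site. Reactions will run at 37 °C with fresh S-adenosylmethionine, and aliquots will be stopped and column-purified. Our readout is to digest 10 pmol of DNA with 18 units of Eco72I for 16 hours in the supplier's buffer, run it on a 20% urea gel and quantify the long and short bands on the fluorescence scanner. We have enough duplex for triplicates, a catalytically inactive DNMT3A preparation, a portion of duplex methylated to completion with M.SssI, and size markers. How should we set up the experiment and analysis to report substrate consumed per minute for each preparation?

We want the short band to represent untouched substrate and the long band to represent everything DNMT3A has acted on. Incomplete digestion would mimic methylation, but the inactive preparation will reveal that background. Column losses should largely cancel because we compare bands within a lane, and contaminating nuclease should show up as extra fragments. The M.SssI sample will tell us whether fully methylated DNA survives the digest.

But our single CpG has two cytosines, one on each strand, and DNMT3A will generally methylate them in separate events. The first product, which should dominate at early times, is therefore hemimethylated. For us to count it as consumed, one methyl group must protect the labelled strand for sixteen hours, and neither control tests that. Eco72I might be fully blocked, might cut slowly, or might nick one strand, and on a urea gel a nick in the labelled strand looks like complete cleavage. We don't know which applies. If protection needs both methyl groups, we risk seeing a false lag and comparing the preparations by how well they complete the second methylation, with both controls looking perfect. Simply shortening the digest is no sure remedy, since 10 pmol is a lot of sites and unmethylated DNA might then survive.

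Before spending the triplicates, we should make both hemimethylated duplexes from synthetic strands and follow their digestion up to sixteen hours beside the unmethylated and M.SssI samples. We will use a digestion time that clears unmethylated DNA while sparing both. We can then run the preparations at equal protein concentration, sampling at 0, 2, 5, 10, 20, 40 and 60 minutes, scale the short-band fraction between the inactive and M.SssI controls, and multiply its initial rate of decline by the starting picomoles. If no digestion time separates the standards, this readout supports only a rate of protection from Eco72I, and we should not report it as substrate consumed per minute.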